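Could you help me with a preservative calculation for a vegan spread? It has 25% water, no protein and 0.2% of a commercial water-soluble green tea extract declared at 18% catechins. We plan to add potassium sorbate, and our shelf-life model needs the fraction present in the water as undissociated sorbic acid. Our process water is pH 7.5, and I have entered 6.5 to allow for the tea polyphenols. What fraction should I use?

Settle the pH first, because it could change your answer about fortyfold. Your 6.5 allows for the polyphenols but leaves out 82% of the powder. Such extracts can take weakly buffered water to a little above pH 4, possibly because suppliers acidify them to protect the catechins. Evidence across brands is lacking, so test yours.

1. Ask the supplier about acidulants and solution pH.

2. Dissolve the extract in your process water at 8 g/L, which is 0.2% divided by the water fraction of 0.25. Add the other water-soluble ingredients and measure the pH. Include the planned sorbate, since it will pull an acidic solution upward.

3. Calculate the undissociated fraction as 1/[1 + 10^(pH − 4.76)]. This gives about 2% at pH 6.5, 37% at pH 5.0 and 74% at pH 4.3.

4. Melt some finished spread at 80 °C, collect the water and read it at room temperature alongside an extract-free batch. Use the finished spread's pH for your final fraction.

Undissociated sorbic acid also moves into fat, so allow for that before setting the dose.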